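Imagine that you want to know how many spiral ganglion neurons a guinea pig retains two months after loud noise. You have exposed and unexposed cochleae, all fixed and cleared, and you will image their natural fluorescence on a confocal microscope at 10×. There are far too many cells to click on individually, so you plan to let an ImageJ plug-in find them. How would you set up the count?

Get the UC Santa Barbara version of ITCN and set its threshold to 0.1. You will know you have it because there is a threshold field to type in. Averaged over a cochlea, its counts come close to what you would get by eye.

Why not just take ITCN from the ImageJ website? That download has the same name, but it offers no threshold setting, and in this preparation it reports on average about sixteen neurons for every ten a person counts. It probably runs at a threshold of zero, though the programs may differ in other ways too. Put your controls through that one and your exposed ears through the other, and the software alone can hand you apparent noise damage.

You might hope to cancel the error by using the overcounting version throughout. But it isn't established that the excess is equal in healthy and damaged tissue. So find out how any existing numbers were made, run both groups through Santa Barbara at 0.1, and put the version and threshold in your methods.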